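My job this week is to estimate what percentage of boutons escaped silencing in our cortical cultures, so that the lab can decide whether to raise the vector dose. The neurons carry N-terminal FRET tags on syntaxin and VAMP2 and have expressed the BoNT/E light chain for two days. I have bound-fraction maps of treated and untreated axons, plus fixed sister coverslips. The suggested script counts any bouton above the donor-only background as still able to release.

That count depends on what a fully silenced bouton looks like, so I need to settle this first. Losing SNAP-25 nearly removes post-fusion cis complexes and the shaft signal. Syntaxin and VAMP2 nevertheless stay associated in boutons, probably as binary complexes promoted by the active zone. The script could label almost every silenced bouton an escaper and prompt a needless dose increase.

I will calculate bouton minus adjacent shaft in untreated axons, using vesicle-free shaft and matched, near-endogenous acceptor levels. That difference plus several points is my expectation for silenced boutons, probably around 15%. It is only a rough guide, so I will check it in axons with confirmed cleavage.

To find escapers, I will flag axons whose shafts retain an untreated-like signal and count the share of boutons on them. I will compare that share with staining for intact SNAP-25 on the sister coverslips. Hotspots on background-level shafts are what success should look like. If the lab wants release itself measured, we need a functional assay, such as FM dye unloading.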